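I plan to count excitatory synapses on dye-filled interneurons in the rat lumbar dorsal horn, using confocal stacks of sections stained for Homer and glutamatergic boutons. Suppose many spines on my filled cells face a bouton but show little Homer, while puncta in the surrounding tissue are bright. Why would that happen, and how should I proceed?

This pattern is established in GRPR neurons of the mouse lumbar superficial dorsal horn, with one antibody and 4% formaldehyde. Many of their excitatory synapses stain very weakly, although their Homer1 mRNA is no lower than in neighbouring excitatory cells. Scarce protein and a masked epitope are both possible, but neither has been demonstrated. Homer counts are likely to fall short there, so those cells call for Cre-dependent viral PSD95-tagRFP alongside a fill.

Your rat cells need their own check:

1. Stain fill-only sections for Homer and boutons, together with a filled population known to stain well.
2. Hide Homer and select spines that face boutons.
3. Reveal Homer and score those spines.

This tells you whether spines are being missed, without telling you why. If nearly all stain clearly in both populations, keep Homer. If both look poor, fix the staining. If your interneurons have faint or absent puncta more often than the controls, switch to an independent marker such as tagged PSD95, and validate it against bouton apposition and fill-only spine density.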